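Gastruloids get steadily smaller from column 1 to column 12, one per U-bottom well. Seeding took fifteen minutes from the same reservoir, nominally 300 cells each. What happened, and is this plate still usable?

The cells most likely settled in the reservoir. Tips drawing from the bottom took concentrated suspension first, leaving fewer cells for later columns. Next time, resuspend before every column and finish within about five minutes using a multichannel. Photograph the first and last columns once the cells settle: equal numbers followed by more debris in late wells would instead suggest declining viability.

The plate is usable for pilots or staining tests, but starting size affects elongation and patterning. Measure diameters, ideally at 48 hours before the Chiron pulse, and keep single aggregates within your usual range. Treatments arranged by row can still be compared, allowing for column. If treatments or lines were arranged by column, they are confounded with size, and I'd repeat the experiment.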